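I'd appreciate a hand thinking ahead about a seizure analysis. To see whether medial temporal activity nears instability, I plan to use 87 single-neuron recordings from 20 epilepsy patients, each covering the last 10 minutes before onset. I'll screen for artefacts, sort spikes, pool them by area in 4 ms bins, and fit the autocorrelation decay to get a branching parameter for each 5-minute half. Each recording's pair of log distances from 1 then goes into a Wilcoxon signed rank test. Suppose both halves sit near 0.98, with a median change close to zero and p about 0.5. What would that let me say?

You could say that medial temporal activity stayed slightly subcritical, with no detectable systematic drift towards instability between the two halves of the final ten minutes. At 4 ms per bin, 0.98 corresponds to a decay time of roughly 200 ms.

Recording so few neurons might seem likely to hide a change, but subsampling mainly lowers the autocorrelation's amplitude and leaves the decay you are fitting intact. Recordings from one patient are also related, though that usually exaggerates significance and is unlikely to explain a median change near zero. Give a confidence interval, resampling by patient, to show how large a drift you can exclude at this five-minute resolution.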